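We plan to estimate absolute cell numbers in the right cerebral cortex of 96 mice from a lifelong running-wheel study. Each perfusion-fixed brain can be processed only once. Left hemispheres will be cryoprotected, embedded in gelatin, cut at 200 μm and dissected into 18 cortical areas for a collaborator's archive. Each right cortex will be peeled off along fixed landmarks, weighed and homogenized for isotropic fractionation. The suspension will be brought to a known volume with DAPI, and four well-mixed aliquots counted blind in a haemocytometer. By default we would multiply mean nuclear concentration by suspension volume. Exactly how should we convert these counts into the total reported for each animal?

Your count registers DAPI-stained nuclei in a known chamber volume, so the conversion holds if each counted object represents one cell and the aliquots represent the whole cortex.

Extra objects could come from blood or debris. Perfusion removes most blood, mouse red cells have no nuclei, and debris is usually easy to distinguish from intact nuclei by shape and staining. Multinucleate cells are too rare in cortex to matter. Nuclei could also go missing through rupture or clumping, but fixation makes them robust enough for homogenization, which is the basis of the method. Settling is addressed by mixing, and your four aliquots will already show whether sampling is uneven. Blind counting protects the comparison between groups.

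Running might change cortical mass or water content, and fixation can shrink tissue. Those would affect cells per milligram, but you are dissociating the entire structure, so its size does not enter the total. Fixed landmarks keep that structure comparable across animals. The embedding, sectioning and subdivision could lose material, but they apply only to the left hemispheres and have no bearing on your suspensions.

None of this gives you a reason for a correction factor, so go ahead with your default. For each aliquot, divide the nuclei counted by the chamber volume examined, average the four concentrations, and multiply by the total suspension volume before aliquots were removed. In a standard chamber 0.1 mm deep, a 1 mm² square holds 0.0001 mL, so the total is the mean count per such square × 10,000 × suspension volume in mL, multiplied by a dilution factor only if you diluted the aliquots further. Report that value, without doubling it, as the estimated total number of cells in that animal's right cerebral cortex.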